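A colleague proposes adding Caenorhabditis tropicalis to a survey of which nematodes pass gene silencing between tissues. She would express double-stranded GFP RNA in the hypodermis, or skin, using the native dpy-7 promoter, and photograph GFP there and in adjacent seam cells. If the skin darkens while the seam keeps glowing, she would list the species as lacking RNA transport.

Such pictures arise even in transport-competent C. elegans, where a hypodermal GFP hairpin strongly silences the skin without noticeably fading the seam reporter scm::GFP. If C. tropicalis behaves likewise, she could misclassify it. Dimming would also be ambiguous, since native dpy-7 has weak activity in dividing C. elegans seam cells.

Because findings on spread vary by lab, she should image both tissues alongside ordinary C. elegans, using the hypodermis-only variant dpy-7syn1 after verifying its expression in her species. Any seam dimming needs retesting without the RNA importer SID-1. If the seam stays bright, she should try another source tissue before classifying the species.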